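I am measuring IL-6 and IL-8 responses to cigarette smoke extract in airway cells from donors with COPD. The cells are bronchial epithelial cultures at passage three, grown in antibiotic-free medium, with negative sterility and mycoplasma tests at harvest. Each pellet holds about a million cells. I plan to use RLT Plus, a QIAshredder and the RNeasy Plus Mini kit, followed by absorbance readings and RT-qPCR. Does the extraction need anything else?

Your extraction is fine as planned. Airway samples need extra disruption when they carry bacteria, as sputum does, because bacteria probably survive the lysis buffer and take their DNA past the gDNA eliminator. That is when vortexing with small ceramic beads before the column helps. Your cultures tested free of bacteria, so there are no bacterial walls to break. Lyse in 350 µL of RLT Plus, homogenise with the shredder, run the eliminator column and purify RNA from the flow-through. Include your usual controls without reverse transcriptase and without template.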